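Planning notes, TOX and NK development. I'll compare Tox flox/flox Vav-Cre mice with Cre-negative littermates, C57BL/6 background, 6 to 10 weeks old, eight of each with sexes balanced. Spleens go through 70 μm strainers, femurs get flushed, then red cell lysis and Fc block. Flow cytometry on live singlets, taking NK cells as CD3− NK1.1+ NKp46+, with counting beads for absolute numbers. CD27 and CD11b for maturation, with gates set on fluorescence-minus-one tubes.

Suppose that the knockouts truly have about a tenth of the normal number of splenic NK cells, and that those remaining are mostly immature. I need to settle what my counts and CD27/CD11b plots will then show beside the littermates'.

The cytometer counts cells bearing NK1.1 and NKp46 without CD3, so the question is what else fits that description once true NK cells are scarce. NKT cells are removed by the CD3 gate, and requiring both NK markers after Fc block and dead-cell exclusion leaves little myeloid background. ILC1s do qualify, however, and their largely CD27+ CD11b-low phenotype resembles that of immature NK cells.

In a normal spleen, ILC1s make up roughly 5% of this gate. If they were entirely spared, a true ratio of 0.10 would read as about 0.15, and the remnant would look somewhat more immature. That would not change the conclusion. It is also a pessimistic case, because TOX supports ILC development too, and Vav-Cre deletes throughout haematopoiesis. If NK cells were actually unaffected, this small population could neither produce a tenfold fall nor erase the dominant CD11b+ subsets. Eomes and CD49b staining would refine the identity of the remnant if needed.

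Loss of other lymphocytes, notably CD4 T cells, could shift NK percentages, but bead-based counts per spleen avoid that denominator problem.

The knockouts should therefore show about a tenth of the littermates' splenic NK count, perhaps slightly more. Littermate plots will be dominated by CD27+ CD11b+ and CD27− CD11b+ cells. Knockout plots will be sparse and shifted towards CD11b-low cells, chiefly CD27+, with the mature subsets depleted by more than tenfold in absolute terms. The immature fraction will rise even though its absolute number may be unchanged or lower.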